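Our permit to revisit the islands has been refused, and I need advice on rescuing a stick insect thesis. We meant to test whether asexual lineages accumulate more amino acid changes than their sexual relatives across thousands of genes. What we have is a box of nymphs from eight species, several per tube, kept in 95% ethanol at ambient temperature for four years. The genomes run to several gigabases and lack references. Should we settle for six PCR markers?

Six markers would abandon your question while the material to answer it may be sitting in that box. Warm storage in 95% ethanol does not necessarily destroy RNA, and broken transcripts can be rebuilt from overlaps. Spiders kept like this can yield shared genes by the thousand and about 90% BUSCO recovery. I cannot promise the same of stick insects, so begin with three nymphs from your oldest tubes, leaving vouchers intact.

Blot them and crush each whole body to powder over liquid nitrogen. Extract each in 900 µl of TRIzol, adding 8 µl of glycogen and scaling up for large nymphs. Look at the entire Bioanalyzer trace, because many arthropods naturally split their 28S rRNA and score misleadingly low. Convert the best RNA to amplified cDNA with a low-input protocol. Sequence Nextera XT libraries, bead-selected to 500–700 bp, as 250 bp pairs.

Assemble the reads, discard plant and microbial transcripts, and check how many BUSCOs are complete. If recovery is good, process the remaining species and group orthologs with OMA for your dN/dS comparison.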